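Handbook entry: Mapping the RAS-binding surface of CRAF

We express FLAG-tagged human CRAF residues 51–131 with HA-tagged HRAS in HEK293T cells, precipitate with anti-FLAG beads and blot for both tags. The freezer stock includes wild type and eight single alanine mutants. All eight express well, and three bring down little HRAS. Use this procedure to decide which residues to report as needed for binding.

1. Compare the construct boundaries with known inhibitory phosphorylation sites. In cells, a substitution can raise phosphorylation at a distant site and switch binding off, so constructs carrying such a site need each mutation tested with it both intact and unphosphorylatable. CRAF's inhibitory sites, including S43 and S259, lie outside residues 51–131. The ordinary panel of single mutants is therefore sufficient.
2. Run wild type, all eight mutants and an empty-vector control together, so that they share washing conditions and you can see background binding to the beads.
3. Blot inputs and precipitates for both tags, because low HRAS expression or poor bait recovery would also weaken the band.
4. Divide precipitated HRAS by precipitated bait, then express each ratio relative to wild type. This corrects for unequal recovery. Repeat with independent transfections.
5. Check the folding of the three weak binders, since a well-expressed domain can still be misfolded.
6. Report residues whose mutants fold normally but reproducibly lose HRAS as needed for binding, and as likely contacts.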